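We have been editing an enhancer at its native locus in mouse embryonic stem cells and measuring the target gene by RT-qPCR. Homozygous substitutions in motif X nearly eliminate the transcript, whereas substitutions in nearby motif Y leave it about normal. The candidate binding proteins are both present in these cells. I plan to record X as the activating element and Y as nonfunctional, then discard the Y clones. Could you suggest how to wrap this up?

Keep the Y clones and introduce the X edit into them. Whether you use reporters or genome editing, a sequence can be essential because it holds a repressor in check. If that repressor works through Y, you will only see Y's function once X is gone. Neither annotation is safe yet.

Recover several independent clones with both edits on both alleles, and confirm that neighboring motifs are intact. Culture them beside unedited cells and both single mutants. Normalize to stable reference genes in the same run, and convert to linear expression values.

Compute two contrasts: Y edited minus unedited, and doubly edited minus X edited. When the first is about zero and the second is clearly positive, annotate Y as repressive and X as counteracting it, with additional activation by X still possible. When both are positive, Y behaves as a conventional repressive element. When the transcript fails to return, X may well activate, though it could be restraining something acting elsewhere.

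Depleting the X-binding candidate offers no shortcut, because the transcript should fall under either explanation.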